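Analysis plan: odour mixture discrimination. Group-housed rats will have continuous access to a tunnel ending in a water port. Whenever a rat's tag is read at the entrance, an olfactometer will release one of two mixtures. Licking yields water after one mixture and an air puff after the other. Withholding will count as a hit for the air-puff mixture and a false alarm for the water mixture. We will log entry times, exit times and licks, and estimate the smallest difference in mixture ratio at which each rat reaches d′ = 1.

We will exclude very brief entries using one duration cutoff, regardless of mixture or response. Before computing d′, we will plot water-mixture entry durations and place the cutoff just beyond the early peak in which almost no entries contain licks. If there is no distinct peak, we will keep everything.

These entries are probably not attempts to drink, so scoring them as withholding would inflate false alarms, lower d′ and overestimate thresholds. Because some quick exits may be real avoidance of the odour, we will report thresholds both with and without exclusion.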